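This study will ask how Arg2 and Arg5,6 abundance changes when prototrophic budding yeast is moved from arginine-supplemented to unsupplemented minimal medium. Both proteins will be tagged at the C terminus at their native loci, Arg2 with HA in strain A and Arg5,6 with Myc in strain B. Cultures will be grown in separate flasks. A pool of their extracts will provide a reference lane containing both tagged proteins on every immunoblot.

Each strain will be validated individually. Tags on Arg2 and Arg5,6 are known to cause an arginine requirement in one yeast background when the same cell carries both. Here the tagged proteins meet only after lysis, when they can no longer affect growth, so there is no combined genotype to test.

1. **Confirm the strains.** We will check both integration junctions by PCR and sequence each fusion. Blots against the untagged parent will establish that each antibody signal depends on its tag.

2. **Check growth.** Strains A and B will each be compared with the parent in the two media used for the shift.

3. **Collect samples.** Three independent cultures per strain will be grown to exponential phase with arginine, washed, and divided between fresh media with and without it. Equal amounts of cells will be harvested at the shift and at matched times afterwards.

4. **Prepare the reference.** Equal amounts of protein from A and B extracts will be mixed and frozen in single-use aliquots. A dilution series will define the linear range of each antibody.

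5. **Quantify the bands.** Each background-corrected signal will be divided by the total protein stain in its lane, and then by the equivalent value for the reference lane on that membrane. Samples outside the linear range will be rerun.

6. **Estimate the response.** For each culture and time, we will calculate the log2 ratio of the unsupplemented value to the supplemented value, and report the mean with its confidence interval.

7. **Report each protein separately.** The antibodies differ, so HA and Myc intensities will not be converted into a ratio of molecules. Conclusions will concern abundance and will need no flux measurement.

Once A and B pass their individual checks, we will pool the reference extracts and run the time course as designed.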